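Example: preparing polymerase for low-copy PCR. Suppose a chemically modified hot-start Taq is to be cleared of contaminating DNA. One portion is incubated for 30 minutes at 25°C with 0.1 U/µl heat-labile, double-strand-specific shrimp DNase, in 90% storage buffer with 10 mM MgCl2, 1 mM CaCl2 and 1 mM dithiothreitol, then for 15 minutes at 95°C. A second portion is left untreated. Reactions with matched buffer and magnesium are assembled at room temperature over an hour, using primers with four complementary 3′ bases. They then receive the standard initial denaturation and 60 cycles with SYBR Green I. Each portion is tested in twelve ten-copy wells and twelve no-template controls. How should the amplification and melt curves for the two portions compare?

A chemically modified hot-start Taq is kept inactive by blocking groups on its lysines. These are removed by heating, typically for 10 to 15 minutes at 95°C, and they do not reattach on cooling. The step intended to destroy the DNase is therefore also the polymerase's activation step. The exact extent depends on the storage buffer, but we should expect much of the treated enzyme to be active before the reactions are assembled.

Would that matter? It might not with rapid assembly on ice and primers that cannot pair. Here, however, the enzyme spends up to an hour at room temperature with magnesium, nucleotides and primers whose 3′ ends are complementary. Four base pairs hold only briefly, but primers are present at roughly 10^12 molecules per well, and Taq retains some activity at this temperature. Even rare extension will create dimers that far outnumber ten target copies. These short products carry both primer sites, amplify efficiently, consume reagents and bind SYBR Green. The untreated enzyme remains blocked during assembly and largely avoids this head start.

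The remedy is to exploit the DNase's heat lability, inactivating it at about 55 to 60°C with dithiothreitol and confirming that the hot start survives.

As the protocol stands, the untreated portion should amplify the ten-copy wells at roughly cycle 33 to 37, with the intended melt peak. Its controls should be negative or rise late, from occasional dimers or any contaminating target. The treated portion will probably rise earlier in both the ten-copy wells and the no-template controls, at similar cycles, with a dimer peak that usually melts at a lower temperature. Its specific peak will be weak or missing, so the treated enzyme will be worse at detecting ten copies despite containing less contaminating DNA.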